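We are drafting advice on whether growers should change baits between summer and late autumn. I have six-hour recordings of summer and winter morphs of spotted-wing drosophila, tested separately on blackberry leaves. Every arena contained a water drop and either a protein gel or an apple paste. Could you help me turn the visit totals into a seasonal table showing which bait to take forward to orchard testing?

Your table needs another round of assays. Flies can favour even nutrient-free agar strongly over water, so an apparent autumn winner might reflect how winter morphs respond to any persistent droplet.

For each morph, set up protein versus agar, apple versus agar, protein versus apple, and agar versus water. The first two test whether the baits offer more than a foodless gel, the third ranks them, and the last reveals the response to the blank.

Use only agar and water, heated to dissolve and dispensed warm at the bait volume. Try 1–2%, adjusting in empty arenas until the drops remain raised for six hours. Allocate leaflets at random and give the flies another source of water.

Fill the table with bait-to-agar ratios and confidence intervals, keeping visits and contact time apart and never sharing blank counts between pairings. Advance a bait for a season when it beats agar with that morph. Otherwise write "not demonstrated", which leaves room for a real effect. Hold the grower advice until the orchard work is done, because arenas cannot establish field efficacy.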